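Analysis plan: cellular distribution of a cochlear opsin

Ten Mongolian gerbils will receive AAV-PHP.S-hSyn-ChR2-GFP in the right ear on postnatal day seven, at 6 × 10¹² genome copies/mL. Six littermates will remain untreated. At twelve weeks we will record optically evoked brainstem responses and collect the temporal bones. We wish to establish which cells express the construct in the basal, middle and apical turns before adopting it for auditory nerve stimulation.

Inner hair cell (IHC) and spiral ganglion neuron (SGN) labelling will be joint primary outcomes. Under these conditions, most IHCs may express the construct despite its neuronal promoter. Conventional thin mid-modiolar sections intersect only a few per turn and could give false reassurance.

1. Both cochleae will undergo fixation (3.7% formaldehyde, one hour) and decalcification (0.12 M EDTA, seven days).
2. We will cut **220 µm sections perpendicular to the modiolus** by vibratome (0.02 mm/s, amplitude 0.6 mm). For every turn, we will retain one showing the IHC row with its SGNs. Adequate sampling depends on this step.
3. After a two-hour block (16% goat serum, 0.6% Triton), sections will spend 72 hours at 4°C in chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200, SGNs) and rabbit anti-calretinin (1:500, IHCs). Location will distinguish calretinin-positive SGNs from IHCs.
4. A 48-hour secondary incubation will precede FOCM clearing and mounting.
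5. Confocal stacks will span 30 µm at 40×, with planes spaced 1 µm apart for SGNs and 3 µm for IHCs.
6. Total and GFP-positive cells will be counted per ganglion volume or per 100 µm of row. The IHC threshold will lie two standard deviations above mean non-neural background.
7. With T as total density, P as positive density and C as density in untreated animals, we will report survival (T/C), transduction (P/T) and yield (P/C) for both types. Injection may cost over half the SGNs, which P/T alone would conceal.

If IHCs carry opsin, optical thresholds, amplitudes and latencies will be compared with those from additional injected ears after kanamycin ablation of IHCs. Preserved thresholds and amplitudes would support SGNs as the main source.

Prior evidence is sparse, and our conclusions will apply only to this vector and titre. Outer hair cells and glia would require extra markers.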